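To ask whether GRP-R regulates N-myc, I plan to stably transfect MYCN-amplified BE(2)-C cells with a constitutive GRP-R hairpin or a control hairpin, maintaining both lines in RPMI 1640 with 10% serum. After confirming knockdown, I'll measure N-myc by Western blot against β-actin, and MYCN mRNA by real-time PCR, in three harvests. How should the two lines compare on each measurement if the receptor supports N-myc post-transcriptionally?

I'll start with what each assay sees. Real-time PCR reports the steady-state amount of MYCN transcript, whereas the blot also reflects translation and protein turnover. N-myc is short-lived, and GRP-R can signal through PI3K and AKT, which restrain GSK3β-dependent N-myc degradation and promote translation. Losing that input could therefore lower the protein even while the amplified locus keeps supplying abundant mRNA.

Could 10% serum mask the effect by activating AKT through other receptors? It would have to replace nearly all of the GRP-R contribution. These neuroblastoma cells make their own GRP, so the receptor should be active without added ligand, and a rapidly degraded protein should be sensitive to a partial loss of support. Serum might narrow the difference, but I have no particular reason to expect it to erase it.

I also wonder about the weeks of selection with a constitutive hairpin. The cells could adapt, grow more slowly or differentiate, changing N-myc indirectly. Substantial differentiation would usually lower MYCN mRNA as well, so the PCR should expose it, and confirming knockdown in the harvested passages covers outgrowth of cells that have silenced the hairpin. Slower growth limits how direct I could call the regulation, but with subconfluent cultures harvested at matched density it doesn't change the prediction.

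If the receptor supports N-myc post-transcriptionally in this way, I expect the GRP-R hairpin line to show clearly less N-myc relative to β-actin than the control line, while MYCN mRNA stays about the same in both across the three harvests. That pattern would point to reduced translation or faster protein degradation, which a cycloheximide chase could help separate. If the mRNA fell too, these measurements alone couldn't distinguish reduced transcription from a less stable transcript.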